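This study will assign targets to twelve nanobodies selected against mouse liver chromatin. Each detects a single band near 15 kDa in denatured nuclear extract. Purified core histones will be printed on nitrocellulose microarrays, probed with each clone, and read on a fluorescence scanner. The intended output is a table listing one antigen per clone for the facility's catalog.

Arrays will carry assembled H2A–H2B and H3–H4 beside matched amounts of each subunit, and the primary comparison will be complex versus components. The extract bands do not establish single-chain epitopes, because comigrating histones may reassociate on a blot. Subunit spots alone would score a dimer-specific clone as negative. Clones binding only a complex will be retested on westerns with partners loaded separately and together. Since precedent is limited, listing a complex as the antigen will also require ELISA agreement and restored signal when a blotted subunit is overlaid with soluble partner.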